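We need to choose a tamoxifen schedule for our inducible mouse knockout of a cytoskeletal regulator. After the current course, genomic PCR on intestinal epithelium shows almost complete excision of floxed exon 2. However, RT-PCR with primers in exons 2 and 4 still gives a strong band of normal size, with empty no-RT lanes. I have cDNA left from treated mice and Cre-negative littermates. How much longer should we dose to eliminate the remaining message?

Hold the schedule until you know which locus makes that message. A retrocopy, formed when spliced mRNA is reinserted as DNA, can carry both primer sites and is untouched by Cre. Its RNA would pass your no-RT check and persist however long you dosed.

First, search the reference and alternative strain assemblies for intronless matches to the mRNA. Align them with the parent and find an enzyme that cuts only the parental product.

Next, amplify your remaining cDNA from both groups and run it with and without digestion. Include pure parental amplicon to show that cutting is complete. Heteroduplexes can hide a little parental product in the uncut band, so confirm its absence with primers whose 3' ends sit on parent-specific bases. Also sequence several clones from treated mice and assign each to a locus.

If only copy sequence remains, this band gives you no reason to extend dosing. If substantial parental RNA remains and contamination is excluded, test a longer course or later harvest, using the parent-specific assay as your readout.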